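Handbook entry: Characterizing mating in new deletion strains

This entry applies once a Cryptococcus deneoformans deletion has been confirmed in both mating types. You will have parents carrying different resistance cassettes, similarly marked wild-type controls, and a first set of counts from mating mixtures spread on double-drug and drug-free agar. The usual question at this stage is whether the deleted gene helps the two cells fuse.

Score fusion under the microscope before assigning a cause to low counts, because plates report fusion multiplied by outgrowth.

1. Give the parents different nuclear colors and look for both in one nucleus in early products. Where nuclei normally merge early, blocking that step can impair growth even though dikaryons are possible.
2. Cross zero, one and two mutant parents in parallel, since a normal partner may not compensate. A single kar5 parent can lower counts three- to fourfold.
3. Include platings with three to four times more cells to keep counts usable. This estimate rests on few backgrounds, so pilot your dilutions.
4. Divide double-resistant by total colonies, correcting for dilution, and normalize to wild type. This gives recovery, R.
5. Label one parent and score about 100 conjugated pairs at 24 hours for shared fluorescence. Normalize that fraction to wild type to get F, which requires no outgrowth.
6. Call a fusion defect only when F is low. Low R with normal F suggests later loss, and R/F approximates relative outgrowth if pairs form equally often.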